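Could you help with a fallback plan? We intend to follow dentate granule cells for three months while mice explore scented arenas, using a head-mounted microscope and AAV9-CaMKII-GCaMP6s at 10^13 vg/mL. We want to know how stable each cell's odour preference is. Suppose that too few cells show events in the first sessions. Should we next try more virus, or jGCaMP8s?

Both options put a heavier demand on the very cells whose natural behaviour you want. A label that binds part of a working system can alter it while still giving lovely pictures. In fly pupae, for instance, the actin marker Utrophin-GFP slows migrating fat cells, probably by stabilizing the filaments that it reveals.

Your sensor binds calcium, and GCaMP6s is known to make granule cells more excitable. Extra events after an upgrade could thus be pathological, and shifting preferences could reflect disease.

Even your starting plan is risky. Abundant GCaMP6s in these cells can bring on generalized seizures, usually at weeks six to eight and possibly sooner with an implant. With jGCaMP8s they can be more frequent, and mice may die. Comparable GCaMP6f rarely causes any.

I would start with GCaMP6f, and gain events through longer sessions. If you must have a slow indicator, dilute it. Fiftyfold dilution of GCaMP6s nearly abolishes seizures, though the images may not be usable. Pilot that for all three months, with implants and weekly EEG.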